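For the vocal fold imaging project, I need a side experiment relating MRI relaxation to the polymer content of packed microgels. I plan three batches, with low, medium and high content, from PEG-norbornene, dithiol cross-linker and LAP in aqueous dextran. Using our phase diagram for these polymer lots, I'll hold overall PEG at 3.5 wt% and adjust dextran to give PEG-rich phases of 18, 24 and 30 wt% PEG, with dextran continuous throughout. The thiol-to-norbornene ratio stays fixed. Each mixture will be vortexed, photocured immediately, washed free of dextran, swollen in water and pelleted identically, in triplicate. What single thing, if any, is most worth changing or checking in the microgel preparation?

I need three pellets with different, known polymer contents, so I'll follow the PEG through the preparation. Every batch starts at 3.5 wt%, so the whole contrast depends on dextran concentrating it to different degrees by the time the gel sets. Settled phases would reach the diagram's values, but mine get no settling time. That alone doesn't prove a problem, because exchange across small droplets could be fast.

What measurements on these mixtures have suggested, and doesn't follow from the numbers here, is that vortexing and curing at once can give similar pellets from endpoints as different as mine, while raising overall PEG does raise their polymer content. This rests on few formulations, without a confirmed mechanism. Even so, it puts me at real risk of having fixed the very quantity I need to vary.

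I'll redesign the series around 2.2, 3.5 and 5.3 wt% overall PEG, with enough dextran to stay comfortably in the two-phase region and remain continuous. The three can even share a tie-line. I'll keep the interval from vortexing to light equally short for all of them, and measure dry mass over wet mass on the finished pellets to see that I have three distinct levels before imaging.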